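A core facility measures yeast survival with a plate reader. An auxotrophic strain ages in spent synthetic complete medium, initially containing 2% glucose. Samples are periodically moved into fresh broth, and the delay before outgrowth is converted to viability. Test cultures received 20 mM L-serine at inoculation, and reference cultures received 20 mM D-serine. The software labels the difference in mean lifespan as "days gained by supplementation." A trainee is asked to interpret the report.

The reference cultures contain 20 mM D-serine, a concentration at which that isomer can prolong survival too.

**1. What does "days gained" actually measure?**

It measures the advantage of L over D. The expected lifespan order is L, then D, then unsupplemented, so the report probably understates the total gain. Reading viability from outgrowth does nothing to correct a longer-lived reference.

**2. Would unchanged pH and failure to rescue a serine auxotroph validate the reference?**

No. These checks address acidity and nutritional replacement. D-serine can extend lifespan without either, and how it does so is unknown. Only comparing its survival curve with that of unsupplemented cells tests whether it is inactive in this assay.

**3. How should the next run be arranged?**

Include unsupplemented cultures and replicate both isomers at 5, 10, 20 and 30 mM. At each concentration, report L minus unsupplemented, D minus unsupplemented and L minus D, with confidence intervals. Expect D to begin helping around 10 mM, but verify this locally, since support comes from a single strain and medium.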